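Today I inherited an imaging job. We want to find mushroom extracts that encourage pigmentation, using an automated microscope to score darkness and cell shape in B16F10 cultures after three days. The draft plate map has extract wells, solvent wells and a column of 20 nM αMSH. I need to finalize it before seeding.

My plate has no keratinocytes, so an extract that only magnifies their signals could leave cells pale while the control column darkens. I need to supply a faint signal myself.

I will find the highest αMSH concentration that changes nothing alone, trying values around 0.2 nM. Each extract then gets wells with and without it, scored against low-dose hormone and solvent respectively. Darkening only in combination suggests a potentiator, which I will verify by measuring melanin. There is little evidence on how common these are, but my paired wells will check our collection.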